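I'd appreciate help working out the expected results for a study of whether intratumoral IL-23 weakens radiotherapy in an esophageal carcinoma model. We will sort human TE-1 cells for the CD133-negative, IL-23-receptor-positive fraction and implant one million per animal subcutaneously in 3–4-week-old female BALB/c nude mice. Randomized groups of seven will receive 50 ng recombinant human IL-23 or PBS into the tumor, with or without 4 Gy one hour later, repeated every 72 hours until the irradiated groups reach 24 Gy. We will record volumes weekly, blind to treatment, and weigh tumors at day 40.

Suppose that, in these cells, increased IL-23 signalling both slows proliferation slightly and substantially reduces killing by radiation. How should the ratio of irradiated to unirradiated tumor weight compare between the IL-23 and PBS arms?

I start with what each ratio cancels. Dividing by the matching unirradiated group largely removes IL-23's slight slowing of growth, leaving mainly its effect on radiation response. What else could separate the arms, or erase their difference?

The mice make their own IL-23, which could stimulate the human receptor. But that background exists in all four groups, and it would need to nearly saturate signalling to hide the treatment. Fifty nanograms in a 0.1 mL tumor is roughly 500 ng/mL initially, far above likely endogenous levels even after substantial clearance. Radiation comes an hour later, when signalling should be active, so I expect at most a modest narrowing of the contrast.

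Next I consider the handling. Dilute cytokine sticks to tubes and syringes, and some leaks along the needle track, but nearly all would have to be lost to abolish the effect. Any carrier protein used to limit adsorption should also go in the PBS control. Needle injury, fluid pressure and restraint are shared between the relevant groups, while the sorting antibody, which could block the receptor, will be gone through turnover and division before treatment.

The injected cytokine can also act on the host, since nude mice retain IL-23-responsive innate cells. Inflammation would have to strongly and selectively enhance radiation's effect to cancel substantial protection across six fractions. I see little reason to expect that from small local doses, although weights alone cannot prove that protection arises within the tumor cells.

I therefore expect the irradiated-to-unirradiated weight ratio to be higher, meaning closer to one, with IL-23 than with PBS. Unirradiated IL-23 tumors should be slightly lighter than their PBS counterparts, while irradiated IL-23 tumors should be heavier than theirs. The IL-23 ratio divided by the PBS ratio should exceed one, mainly because more cells survive irradiation.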